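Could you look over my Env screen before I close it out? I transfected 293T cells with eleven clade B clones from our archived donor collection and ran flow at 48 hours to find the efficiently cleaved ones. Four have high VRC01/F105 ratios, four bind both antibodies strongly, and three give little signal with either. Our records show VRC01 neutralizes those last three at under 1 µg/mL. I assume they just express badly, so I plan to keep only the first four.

Hold on to the three dim clones. Neutralization at that concentration is compatible with marginal staining, and a shielded CD4 binding site can hide a well-expressed, cleaved Env from both your antibodies.

1. Most importantly, remeasure expression with 2G12 and PGT121, as a clone might lack either epitope.
2. Titrate PGT151, PGT145, F105, b6 and 39F. After subtracting mock from everything, divide each by the expression signal. Let cleaved and uncleaved controls on that marker set your boundaries.
3. Keep clones with strong PGT151 and weak F105, b6 and 39F, even without VRC01 or PGT145 staining. Discard strong non-neutralizing binders, and leave expressed clones binding neither undecided.
4. Make cleavage-defective partners for kept and undecided clones. Look for increased non-neutralizing binding at equal expression, allowing for modest shifts.
5. Pull down plasma membrane Env with a cleavage-independent antibody that recognizes each clone. You want gp120 and little gp160 next to an uncleaved control.

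This behavior is documented in very few Envs, so let the blots decide whether yours share it.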